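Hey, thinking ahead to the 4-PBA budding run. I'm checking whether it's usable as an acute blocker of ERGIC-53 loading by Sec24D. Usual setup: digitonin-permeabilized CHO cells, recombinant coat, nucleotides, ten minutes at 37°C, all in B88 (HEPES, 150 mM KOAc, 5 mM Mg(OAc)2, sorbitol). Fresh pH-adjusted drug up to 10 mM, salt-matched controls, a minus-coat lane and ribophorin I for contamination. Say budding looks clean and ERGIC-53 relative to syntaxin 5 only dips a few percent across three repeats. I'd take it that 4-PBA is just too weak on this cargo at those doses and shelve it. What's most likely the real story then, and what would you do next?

A nearly flat ratio could mean weak inhibition, but it could also mean that both cargoes fell together. Syntaxin 5 uses a different site on Sec24D from the one I would expect 4-PBA to occupy, so it is a reasonable reference, and its recovery relative to input will show any general drop. Your minus-coat lane and ribophorin I cover coat-independent release and ER fragments. Permeabilization removes the uptake barrier, and fresh, neutralized drug with matched salt handles the usual preparation problems.

That leaves the question of whether the drug gets a fair chance to bind. ERGIC-53 ends in two phenylalanines, and recognition of this kind of signal involves the free terminal carboxylate. 4-PBA is essentially a small mimic, with a phenyl ring and a carboxylate. Your B88 contains 160 mM acetate, a sixteenfold excess of another carboxylate over your top dose. Acetate should bind far more weakly, but at that concentration it could occupy the pocket enough to shift a millimolar inhibitor out of range. Oligomeric ERGIC-53, held at the membrane beside a polymerized coat, could still load well through avidity. Every lane would look healthy, and salt matching would not expose the problem because all lanes share the acetate.

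My leading suspicion would therefore be that the buffer is masking some of the drug's activity. That is an inference from the chemistry, and avidity alone could make 4-PBA too weak, but I would not shelve it on this result.

Next I would repeat the titration in B88 alongside a version with acetate replaced by chloride, first confirming that drug-free budding remains adequate. Glutamate would be a poor substitute because it also carries carboxylates. If selective loss of ERGIC-53 emerges, you have a buffer-dependent blocker. If loading stays flat with good budding in both, shelving it is justified.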